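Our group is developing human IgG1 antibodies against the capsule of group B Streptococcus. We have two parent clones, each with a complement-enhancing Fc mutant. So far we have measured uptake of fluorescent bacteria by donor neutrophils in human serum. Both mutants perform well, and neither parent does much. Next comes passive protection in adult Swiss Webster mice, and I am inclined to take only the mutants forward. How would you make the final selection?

You are discarding the parents on the strength of human complement, although the animals will supply mouse complement. A wild-type anti-capsular IgG1 can look almost inactive in human serum yet promote phagocytosis in mouse serum and protect mice. The evidence for this is limited and comes from pneumococcus, so check it directly for your organism.

1. Make 2.5% Swiss Webster serum a main arm of the screen. Keep your human neutrophils. Despite its reputation for weakness, mouse complement can work with them at this concentration. Use more only if a positive control is barely above background.
2. Alongside it, run 2.5% pooled human serum depleted of IgG and IgM.
3. Verify that each mutant binds like its parent, and prepare twofold dilutions of all four antibodies from about 8 µg/mL.
4. Give each serum its own controls: no antibody, irrelevant IgG1, and all four antibodies with serum inactivated for 30 minutes at 56°C. Uptake that survives heating should not be credited to complement.
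5. Coat fluorescent bacteria, ideally your challenge strain, with antibody and serum for 20 minutes at 37°C. Add neutrophils at one per ten bacteria, shake for 30 minutes, and fix. Check by confocal microscopy that the bacteria are inside.
6. Plot raw mean neutrophil fluorescence for each serum. Setting the parent to one would conceal any gain it makes in mouse serum. The mutant's advantage is the parent concentration divided by the mutant concentration at equal uptake, or a lower bound if the parent never gets there.
7. Select for mice from the mouse curves, favoring antibodies that also work in human serum. Confirm finalists in 5% normal human serum.

If the gap narrows, expect a smaller benefit in animals, although the mutant may still lead. The assay cannot fix a protective dose, so include the chosen mutant's parent at the same dose and about threefold higher. Follow bacteremia and survival, and analyze males and females separately.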